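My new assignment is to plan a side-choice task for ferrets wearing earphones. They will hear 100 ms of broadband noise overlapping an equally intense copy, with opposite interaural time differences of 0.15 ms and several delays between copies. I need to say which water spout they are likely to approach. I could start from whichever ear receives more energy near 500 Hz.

One band could mislead me. With ±0.25 ms interaural differences, humans report the lag at a 0.25 ms delay but mostly the lead at about 0.5–8 ms, even against one band's level difference. Ferrets and my smaller difference need checking.

For delay D and interaural difference T, I'll compare the lead-side gain, 2|cos(πf(D+T))|, with 2|cos(πf(D−T))| across all frequencies f, tentatively predicting lag where levels consistently favor it and lead where they alternate. Before fixing those predictions, I'll pilot identical and independent noises at delays of 0.15, 0.3 and 3 ms.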